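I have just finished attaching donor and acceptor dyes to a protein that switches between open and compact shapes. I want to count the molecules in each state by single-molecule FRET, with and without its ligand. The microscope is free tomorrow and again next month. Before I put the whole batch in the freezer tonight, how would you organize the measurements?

Keep tomorrow's portion unfrozen, dark and on ice, and freeze only a backup. Thawed, labeled EF-Tu can unpredictably show a population at efficiency 0.9–1 that resembles compact protein, despite flash-freezing in glycerol. Whether yours does is unknown.

Tomorrow, record replicate references under the condition that favors opening. Next month, preferably label afresh. Test each thawed tube under that same condition, counting the fraction of doubly labeled molecules above 0.9. Relabel if the increase exceeds the variation among fresh replicates. Trust freezing only after thawed samples repeatedly match fresh ones.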